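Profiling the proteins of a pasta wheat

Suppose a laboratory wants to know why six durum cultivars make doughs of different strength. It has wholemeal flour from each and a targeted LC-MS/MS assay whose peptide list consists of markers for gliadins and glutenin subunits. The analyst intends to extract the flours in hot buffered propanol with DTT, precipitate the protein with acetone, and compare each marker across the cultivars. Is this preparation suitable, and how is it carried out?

An extraction is judged by the proteins it must deliver. This one needs a second look when the targets are amylase/trypsin inhibitors (ATIs), because in some wheat flours it gives lower ATI totals than mild ammonium bicarbonate does. That finding varies among laboratories, so an analyst measuring ATIs starts with bicarbonate and tests both on the flour concerned.

Here, every target is a gluten protein. Aqueous propanol dissolves gliadins, and DTT releases glutenin subunits by reducing the disulfide bonds that hold their polymers together. Bicarbonate extracts little gluten and would leave most of the analytes in the pellet. The intended preparation is therefore appropriate, and it runs as follows.

1. Weigh replicate 50 mg portions of each well-mixed flour.
2. Add 1 mL of 50% 1-propanol in 0.5 M Tris-HCl, pH 8.8, containing 1% DTT. Extract for 30 minutes at 60°C.
3. Centrifuge for 25 minutes at 3,750 × g and collect the supernatant.
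4. Extract and centrifuge the pellet again in the same way. Pool the two supernatants and make them up to 2 mL.
5. Mix 1.5 mL of this extract with 6 mL of ice-cold acetone and leave it overnight at −20°C.
6. Collect the precipitate, digest it as the assay requires, and measure the marker peptides.
7. Express each result per gram of flour. Only three-quarters of the extract was precipitated, so the pellet represents 37.5 mg of flour.

Keep times, temperatures and volumes the same throughout, so that differences in handling are not mistaken for differences between cultivars. The analyst should prepare all six flours with propanol and DTT as intended.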